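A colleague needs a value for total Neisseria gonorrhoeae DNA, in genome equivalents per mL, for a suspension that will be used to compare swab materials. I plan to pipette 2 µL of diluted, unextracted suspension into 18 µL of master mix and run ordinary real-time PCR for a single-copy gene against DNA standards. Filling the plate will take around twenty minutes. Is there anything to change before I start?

A real-time signal comes from all the amplifiable template in a reaction, with more starting copies giving an earlier threshold cycle. It doesn't record whether those copies arrived inside cells.

Gonococci do lyse in PCR reagents. If I were separating cell counts from free DNA by digital PCR, that could mislead me, and I'd load cells, mix and oil in succession on a suitable chip. But the request is for total DNA. Anything released during my twenty minutes stays in the same reaction and belongs in the answer.

I'll vortex the suspension, make two tenfold dilutions and run each in triplicate beside the standards and no-template controls. An initial 10 minutes at 95°C will serve to open remaining cells. From the standard curve, Cq = m × log10(copies) + b, I'll get copies per reaction, divide by 0.002 mL and multiply by the dilution factor. Agreement between dilutions will be my check on inhibition.

The suspension goes straight into the master mix, as planned.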